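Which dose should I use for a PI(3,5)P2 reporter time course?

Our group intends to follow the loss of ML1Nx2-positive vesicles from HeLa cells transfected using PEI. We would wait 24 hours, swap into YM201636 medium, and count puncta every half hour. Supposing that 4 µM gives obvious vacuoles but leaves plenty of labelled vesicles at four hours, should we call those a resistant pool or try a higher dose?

Before doing either, make sure the drug is in solution. Four hours at 4 µM nearly abolishes ML1Nx2-labelled vesicles in HeLa cells, whereas a mild vacuolar effect needs only 100 nM for the same period. With that fortyfold gap, vacuoles can coexist with a large shortfall in dose.

Such a shortfall is worth considering because YM201636 is prone to precipitating in the presence of various transfection reagents. This is a practical observation made outside controlled experiments. Whether PEI is among those reagents is an open question, so give it no exemption, even after 24 hours.

Set up the time course like this:

1. Dissolve the working dose in unused medium that has had no contact with PEI.
2. Discard the culture medium, then add and remove complete medium at least three times, in control wells too.
3. Start treatment, and examine the wells for precipitate before reading anything into the puncta.

Three washes have no proven advantage over your single swap, but they are a procedure that works in transfected HeLa cells. Adopt them, stay at 4 µM, and assess any surviving vesicles in precipitate-free wells.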